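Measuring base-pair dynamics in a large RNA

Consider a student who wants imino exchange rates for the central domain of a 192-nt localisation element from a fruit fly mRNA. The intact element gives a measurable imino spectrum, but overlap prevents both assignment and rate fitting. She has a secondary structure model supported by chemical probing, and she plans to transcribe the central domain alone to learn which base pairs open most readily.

A shorter fragment can fold natively where a longer one misfolds, and one terminal nucleotide can decide the outcome. Probing may reveal neither effect, so her rates could describe non-native pairs.

She should first trim both ends in 10-nt increments, then cut asymmetrically, going beyond any failures. Each imino spectrum is compared with the intact element's under identical conditions. Wherever adjacent fragments differ, she tests every intervening endpoint. Rate measurements belong on the shortest fragment retaining all core signals without additions. How commonly single residues matter is unknown, and this last scan checks her own case.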